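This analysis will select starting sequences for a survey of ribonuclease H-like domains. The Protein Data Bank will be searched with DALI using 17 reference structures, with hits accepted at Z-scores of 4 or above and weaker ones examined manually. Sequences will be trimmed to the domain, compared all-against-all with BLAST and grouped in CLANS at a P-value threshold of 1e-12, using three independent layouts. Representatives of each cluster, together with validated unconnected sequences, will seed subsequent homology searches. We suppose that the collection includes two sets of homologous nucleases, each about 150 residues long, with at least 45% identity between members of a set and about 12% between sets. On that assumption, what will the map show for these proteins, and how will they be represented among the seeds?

The two sets should appear as two compact clusters with no direct connections between them, and each will contribute its own representatives to the seeds. Their positions and orientations may vary among the three layouts, but their membership should stay the same.

The reason is the large gap in similarity. An alignment covering about 150 residues at 45% identity or more should give a BLAST P-value of very roughly 1e-25 or smaller in a collection of this size, so members of a set will be densely connected. At about 12% identity, the similarity between sets is no better than unrelated sequences can show by chance, and BLAST will return only insignificant matches, if any. DALI can still collect both sets because the fold persists long after sequence similarity has faded.

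Could the choice of 1e-12 itself be creating the split? That would require matches lying near the threshold, so that a modest change added or removed connections. Here the matches within sets pass by many orders of magnitude, and those between sets fail by many. Moving the cutoff to 1e-6 or 1e-20 would leave the same two groups. Repeating the layout does not test the threshold, since every run uses the same connections, but these identities already settle the matter.

We will therefore read each cluster as a group of readily detectable sequence relatives. Their separation does not argue against common ancestry, and the distance between unconnected clusters is not a measure of evolutionary divergence. Evidence for the deeper relationship will come from the shared fold and the arrangement of catalytic residues.

This division is also the useful one for seeding, because a search from one set should readily recover its own relatives but could easily miss the other. We will carry forward at least one complete, correctly trimmed domain from each cluster.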